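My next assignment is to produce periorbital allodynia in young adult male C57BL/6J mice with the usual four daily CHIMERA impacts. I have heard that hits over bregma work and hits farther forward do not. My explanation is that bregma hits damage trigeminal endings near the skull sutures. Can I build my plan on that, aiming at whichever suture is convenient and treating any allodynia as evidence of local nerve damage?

My plan turns a known effect of position into a claim about sutures. Bregma hits do lower day-six thresholds, while hits about 5 mm forward leave them near sham despite similar righting delays. Injured nerve endings might explain that, but so might different head motion causing worse brain injury that righting time misses. I therefore cannot count on another suture or read allodynia as proof of local damage. Bregma works under either explanation, so I will aim there, verify contact with an inked piston, and measure thresholds blind against shams.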